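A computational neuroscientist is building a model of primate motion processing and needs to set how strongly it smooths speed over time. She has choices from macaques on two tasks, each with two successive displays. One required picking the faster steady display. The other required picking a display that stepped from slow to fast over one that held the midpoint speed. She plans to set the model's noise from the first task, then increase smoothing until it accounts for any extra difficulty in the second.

The smoothing estimate depends on how much difficulty is really extra, so first derive what an animal with no added limitation would do.

Write the steady speed as V and the step as V − d to V + d. Let every speed reading carry independent Gaussian noise σ.

1. Judging steady speeds Δ apart subtracts two readings. Their variances add, giving d′ = Δ/(√2σ).
2. Judging which display finishes faster also subtracts two readings, with mean difference d. Equal accuracy requires d = Δ.
3. Judging which display changed more combines four readings, with mean 2d and standard deviation 2σ. Equal accuracy requires d = Δ/√2.

The full step at threshold is therefore already 2Δ or 1.41Δ. Tuning smoothing to explain that gap would turn arithmetic into a neural mechanism, and normalising by V − d would enlarge the error.

She should fit accuracy against (end speed − V)/V and Δ/V, read both at 75% correct, and bootstrap each animal's d/Δ. A ratio reliably above 1 suggests an added cost worth modelling, although it does not identify smoothing as the cause.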